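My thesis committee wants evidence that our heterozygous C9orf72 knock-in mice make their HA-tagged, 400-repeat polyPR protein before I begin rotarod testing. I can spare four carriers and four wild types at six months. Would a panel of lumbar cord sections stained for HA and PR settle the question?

Only if it shows specific signal. Both stains miss expressed polyPR in one such line, which still loses motor neurons. Save unfixed cord, homogenize in RIPA with 2% SDS and inhibitors, sonicate, and spin (13,000g, 20 minutes, room temperature). Test the supernatant by Meso Scale Discovery sandwich immunoassay, using anti-PR PR32B3 at 2 µg/ml for capture and detection, against wild-type and polyGR lysates. This works at three months, though an advantage over same-age staining is unproven. If only lysate is positive, report "expressed, localization unknown" and start the rotarod.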